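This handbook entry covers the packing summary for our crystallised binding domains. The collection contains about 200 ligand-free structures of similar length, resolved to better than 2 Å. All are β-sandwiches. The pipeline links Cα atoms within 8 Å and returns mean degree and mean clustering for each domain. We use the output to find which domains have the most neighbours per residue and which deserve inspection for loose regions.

Helices and sheets both form many contact triangles at 7–8.5 Å, whereas near 5.5 Å mainly helices do. Distinguishing all-α from all-β proteins therefore calls for a fine cutoff sweep. Our domains are all β-sandwiches, so there is no such class contrast to lose. Use the standard setting.

1. Check for missing residues, because gaps remove contacts and can make a domain seem loosely packed.
2. Build every network at 8 Å, keeping chain neighbours. This distance captures a residue's broader surroundings, and a shared setting keeps the domains comparable.
3. Calculate mean degree as 2E/N for E links and N residues. The factor of two counts each link at both ends.
4. Average 2t/[d(d−1)] across residues, with d neighbours and t links among them. This records how interconnected the neighbourhoods are.
5. Rank the domains by mean degree and view the lowest ones, since extended loops or tails can reduce the average even when the core is compact.
6. State the 8 Å cutoff beside the results, because both values depend on it.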